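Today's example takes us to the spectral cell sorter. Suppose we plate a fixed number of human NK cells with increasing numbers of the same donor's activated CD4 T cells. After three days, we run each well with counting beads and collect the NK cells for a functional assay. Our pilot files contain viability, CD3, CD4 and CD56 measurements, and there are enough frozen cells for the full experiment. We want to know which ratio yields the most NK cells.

You might draw a CD3−CD56+ gate, but NK cells can take CD3 from activated T cells they touch. Anywhere from a few percent to over a third may stain for it, and they can be dim for CD4 too. Spectral unmixing cannot remove protein that is really there. Strict gating undercounts these cells, probably discards those that received help, and could misrank your ratios.

So establish identity before mixing. Label the NK cells with CFSE in every condition, and include NK-only and T-only wells. At harvest, stain for viability, CD56, CD16, NKp46, CD3 and CD4. Separate conjugates with EDTA and pipetting, and gate live singlets tightly. Select dye-positive cells, allowing for dilution by division, and confirm their NK markers. For unlabelled cultures, take CD56+ cells expressing either NKp46 or CD16. CD56 alone admits some activated T cells, and insisting on CD16 loses some NK cells.

Look at CD3 against CD4 last, and keep both negative and dim events. Exclude those as bright as the T cells in that same well. This boundary matters greatly, because one drawn from NK-only or fluorescence-minus-one controls cuts off real NK cells. Events bright for both lineages suggest conjugates.

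Count every condition this way, and for each donor report the strict gate's loss as 1 − (strict count/inclusive count). After sorting, aim initially for at least 95–98% of live cells carrying the NK label or markers, with under about 0.5% T cells or conjugates. If populations overlap, collect the CD3-dim cells separately and confirm by microscopy that they are single. Their CD5, CD4 and CD40LG transcripts should be far below those of sorted T cells.

Do make those checks, because the evidence is narrow, CD4 transfer is inferred, and the dye-free gate needs validating. If your NK cells show no shift, conventional gating is fine.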